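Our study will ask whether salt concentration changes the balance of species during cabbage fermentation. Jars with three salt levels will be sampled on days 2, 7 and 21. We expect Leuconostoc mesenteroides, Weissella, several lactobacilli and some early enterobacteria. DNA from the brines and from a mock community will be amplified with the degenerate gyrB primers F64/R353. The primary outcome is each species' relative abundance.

Abundances will include reads from both gyrB and its paralogue parE. These primers amplify both in Firmicutes, and parE supplies roughly 60–90% of Leuconostocaceae reads. A gyrB-only analysis would cut their counts severalfold while leaving enterobacterial counts intact.

We will extract both genes from several genomes per expected species, trim them to the amplicon and label them by gene and species. Sequences will be assigned against this combined reference, with cutoffs based on distances within and between species.

The primary outcome will be (a species' gyrB reads + its parE reads) / (all gyrB and parE reads in that sample). Counts will not be halved for species yielding both genes.

We will also calculate parE / (gyrB + parE) per species and sample, investigating large swings for low counts or misassignment.

Support for this approach is limited and comes mainly from chilled foods, so we will check it against the mock community and genus-level 16S profiles from selected jars. Results will be reported as semiquantitative, since Leuconostoc may remain underrepresented.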